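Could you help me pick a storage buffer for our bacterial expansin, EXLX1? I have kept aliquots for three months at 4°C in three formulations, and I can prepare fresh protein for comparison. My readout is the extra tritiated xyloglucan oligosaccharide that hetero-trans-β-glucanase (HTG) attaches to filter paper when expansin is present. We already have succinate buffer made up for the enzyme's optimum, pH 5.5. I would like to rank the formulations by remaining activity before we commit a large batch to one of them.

Your ranking depends on first getting a clear signal from good expansin. At pH 5.5 its stimulation of HTG is insignificant, so even a perfect formulation could look like a failure. Expect the strongest stimulation at pH 4.5 and a moderate one at pH 6–6.8.

Begin by comparing fresh expansin with buffer at pH 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks and calculate R = counts with expansin / counts with buffer. Adopt the pH with the largest reproducible R and counts well above background.

Exchange all samples into phosphate-buffered saline, and use this procedure in triplicate throughout.

1. Wet 20 mg of alkali-treated, washed paper with 20 µl of saline, with or without 400–800 ng of expansin.
2. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Preadjust the succinate using a scaled-up mock mixture, because phosphate moves the pH.
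3. Seal for 24 hours at 22°C, staying within HTG's linear range, then stop with 30% formic acid.
4. Wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using resistant vessels and face protection. Rinse in running water overnight and count.

Never omit the BSA. It appears to stop HTG being immobilised on cellulose, and without it even dead expansin might help simply by being protein. Real stimulation survives extra BSA, rises with dose and vanishes when soluble xyloglucan replaces paper. Expansin without HTG should give background counts.

Finally, run a fresh-protein dose curve beside the stored samples, since the response may not be linear. Rank the formulations by equivalent fresh dose divided by dose added. The evidence is narrow and stability testing needs its own validation, so check that known mixtures of fresh and inactivated expansin read correctly.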